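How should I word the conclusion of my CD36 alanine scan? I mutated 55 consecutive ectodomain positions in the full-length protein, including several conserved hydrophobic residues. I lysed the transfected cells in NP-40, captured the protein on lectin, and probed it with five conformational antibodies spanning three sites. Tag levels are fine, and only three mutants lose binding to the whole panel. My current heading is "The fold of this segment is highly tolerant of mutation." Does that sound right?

What stands out is that every measurement came after NP-40 extraction and lectin capture. Those steps may change epitope exposure or favor a subset of CD36 molecules. A segment with few failures in that format can show several times as many on cells. Evidence for this is limited, so yours may agree, but your heading depends on checking.

Run all five antibodies by flow cytometry on fixed, permeabilized transfectants. The 52 passes matter most, especially those at conserved or buried positions.

Keep both assays in their linear ranges and normalize as 100 × (mutant − mock)/(wild type − mock). Leave out anything below about 40% tag expression, then count mutants with all five antibodies under 50% in each format. Compare position by position, with replicates. If a mutant fails in only one assay, call it format-dependent and check whether it reaches the cell surface, because flow is not definitive either.

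If you can't do the experiment, write "Most mutants retained antibody binding after solubilization and lectin capture," and say that fold tolerance is unresolved.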